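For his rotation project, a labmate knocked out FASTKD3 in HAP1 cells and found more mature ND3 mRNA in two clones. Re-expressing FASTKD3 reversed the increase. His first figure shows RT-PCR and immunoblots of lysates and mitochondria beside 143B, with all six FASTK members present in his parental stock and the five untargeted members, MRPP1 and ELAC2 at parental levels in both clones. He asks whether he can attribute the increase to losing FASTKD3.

Most people would compare the clones with the parent, check the rescue and credit the change to the deleted gene. Here that is the right reading.

It becomes unsafe when the parent already lacks a family member. HAP1 can be missing FASTKD2, so that targeting it removes nothing and targeting a relative leaves two members absent. Laboratories get different results on this, which is why anyone using the line should test their own stock against an expressing one. The reading can also mislead when editing lowers or raises another member, as can happen to FASTKD5 after FASTKD3 loss.

His first figure settles both matters. His parent expresses the entire family, and the other proteins stay level in his clones. He has no need to restore a paralog or change cell lines.

He should quantify ND3 mRNA against the loading control, express each clone and rescue relative to the parent, and report that FASTKD3 loss raises this transcript. Any claim about ND3 synthesis would require a translation assay, but his RNA conclusion stands.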